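Phenylalanine differs from tyrosine by one hydroxyl group, and usually stands in for its unphosphorylated state. In the tail of a bacterial kinase governing polysaccharide output, it can act like the phosphorylated state instead, probably because that hydroxyl also holds subunits together.

Similarly, some kinases have an SH2 domain that both captures partners and presses on the catalytic domain to activate it. Disabling the capture site can perturb that contact without unfolding anything, possibly exaggerating the need for partners. Even tiny changes can strike two functions.

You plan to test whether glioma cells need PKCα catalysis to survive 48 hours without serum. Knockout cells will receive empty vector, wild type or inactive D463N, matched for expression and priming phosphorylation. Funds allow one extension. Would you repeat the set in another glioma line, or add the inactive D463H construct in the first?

Match the parts of this equally tiny change:

- **Edited site:** the catalytic aspartate corresponds to the tyrosine or capture site.
- **Intended loss:** catalysis corresponds to tail phosphorylation or partner capture.
- **Unmeasured loss:** PKCα's working conformation corresponds to the two contacts.

Any extra defect would follow D463N into the second line, apparently confirming a need for catalysis.

Add D463H, since a single primed mutant can fail for non-catalytic reasons. The analogies cannot pick the better residue, but D463N happens to bind ATP over 1,000-fold more weakly than wild type, and can depart from cellular behaviour that D463H copies or exaggerates. Because reports conflict, verify this yourself. Titrate ATP in twofold steps down from millimolar concentrations, compare turnover after activation, and test survival at matched protein levels, giving most weight to the more normally regulated mutant.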